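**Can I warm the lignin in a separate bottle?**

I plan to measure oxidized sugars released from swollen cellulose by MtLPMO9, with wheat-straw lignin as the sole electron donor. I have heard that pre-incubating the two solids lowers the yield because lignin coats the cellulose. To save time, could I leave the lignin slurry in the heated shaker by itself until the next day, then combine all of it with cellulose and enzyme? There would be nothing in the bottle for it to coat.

**Diagnosis.** This shortcut depends on a cause that is unsettled. Keeping this lignin with swollen cellulose for 24 hours at 50 °C before adding MtLPMO9 does lower the yield, even when nothing is discarded. Coating is only one possible explanation, however. The warm hold might instead change the lignin itself, in which case a separate bottle could offer no protection.

**Fix.** Save time by weighing out dry portions in advance. On the day, add unsoaked lignin and enzyme to the cellulose together. Don't try to refresh a warmed slurry by replacing its liquid. A day's soak at 50 °C followed by separation and two washes leaves a solid that supports only traces of product.

**If you need the slurry.** Results on pre-incubation differ between labs, so test your exact shortcut against simultaneous addition. Run each in triplicate, include no-enzyme blanks, and allow equal time after the enzyme goes in. Adopt the slurry if it gives as much oxidized sugar or more. If the yield falls beyond the replicate scatter, stay with dry portions.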